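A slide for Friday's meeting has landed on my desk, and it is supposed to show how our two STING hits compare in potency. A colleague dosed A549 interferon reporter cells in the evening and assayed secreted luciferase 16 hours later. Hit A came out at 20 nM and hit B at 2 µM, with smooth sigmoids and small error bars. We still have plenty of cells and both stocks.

A slide saying "A is 100 times more potent" would pass off a 16-hour observation as a fixed property of the molecules. Reporter piles up over time, and whichever hit is slower may still be gaining apparent potency once the other has leveled off. Small error bars say nothing about that. Friday's slide will give the hour and warn that the gap might change greatly with it.

Little is known about how commonly this happens, so I'll check our pair with side-by-side full curves at 8, 16 and 24 hours. They need dilutions spanning a possible 100-fold shift and two clear plateaus even at 8 hours.

With S defined as early EC50 over late EC50, the B-to-A ratio changes by S_A/S_B. If independent repeats put its log reliably away from zero, I'll list the ratios by hour and sample further to see whether they stabilize. Comparable shifts earn one ratio for the window.

To see which starts first, I'll dose each at its 16-hour EC80 and follow loading-normalized STING phosphorylation for six hours. Any delay will still need its own explanation.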